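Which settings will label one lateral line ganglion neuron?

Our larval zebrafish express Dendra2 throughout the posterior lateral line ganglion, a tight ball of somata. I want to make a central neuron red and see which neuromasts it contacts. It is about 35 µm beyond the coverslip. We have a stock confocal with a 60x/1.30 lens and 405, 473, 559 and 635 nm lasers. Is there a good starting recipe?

A central neuron has labeled neighbors directly above and beneath it, and even weak 405 nm light will convert them too. Your stock instrument can avoid this through primed conversion, which needs blue and red light together and acts mainly at their focus. Use your 1.30 lens with 2–4 µW at 473 nm plus roughly 500 times more at 635 nm. Run both simultaneously over a 4–5 µm circle within the soma, at maximum scan speed, for seconds to a minute. Expect roughly 4–8 µm of axial spread. Tissue evidence is thin, so inspect orthogonal views.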